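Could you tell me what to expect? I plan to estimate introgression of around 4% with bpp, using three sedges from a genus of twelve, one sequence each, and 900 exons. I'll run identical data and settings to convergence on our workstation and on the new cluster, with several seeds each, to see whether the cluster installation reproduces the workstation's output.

Most people would worry about random differences between chains, but your several seeds will measure those.

More interesting is that you're estimating something small from one selection of material. Such estimates can repeat well yet shift with another selection, much as one vaccine can give antibodies of different potency in separate rabbit cohorts, for unknown reasons. With single sequences, weak introgression in bpp can appear or vanish when species or other gene-flow events are added.

That misleads only someone drawing a conclusion about the plants. You're comparing installations, and any distortion enters both equally. Expect matching posterior means and intervals, within the scatter among seeds. Run the three species as planned, and investigate the installation if the machines differ by more.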